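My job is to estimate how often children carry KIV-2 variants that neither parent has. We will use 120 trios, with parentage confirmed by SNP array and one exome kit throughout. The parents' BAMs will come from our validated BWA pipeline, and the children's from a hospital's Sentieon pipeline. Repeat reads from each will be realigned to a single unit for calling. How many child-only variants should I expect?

Misattributed parentage is what everyone will ask about, and the arrays rule it out. But the two groups I am subtracting reach the shared analysis through different gates. Whatever one gate admits and the other turns away will survive as a difference between the groups, however uniformly I treat them afterwards.

The gates here are the two genome alignments, each apportioning reads between KIV-2 and very similar sequence nearby. If the hospital's admits a neighbour's reads where ours doesn't, that neighbour's bases will appear as variants in the child alone. Real new mutations should be rare, so even a few such errors could dominate. I suspect an inflated count, although I can't say by how much, and I might report a mutation hotspot that isn't there.

Putting everyone's reads on the same unit does not cancel the first alignment, and Sentieon's kinship with BWA-MEM is no guarantee. Before counting anything, I'll group each child's entire BAM by read name, convert it to paired FASTQ, and remap to the whole genome with the version, options and reference used for the parents. Then I'll extract.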